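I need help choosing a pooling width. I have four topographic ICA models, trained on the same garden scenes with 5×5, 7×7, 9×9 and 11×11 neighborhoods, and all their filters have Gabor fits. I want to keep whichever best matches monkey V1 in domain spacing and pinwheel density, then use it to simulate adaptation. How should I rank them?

Most people would count pinwheels on each grid and pick the closest match. But these grids lack cortex's global retinotopy, so their domains may have no counterpart in the visual field. First establish whether any candidate has domains to measure.

For each model, remove filters whose mean absolute fitting error exceeds 12.5% of their range. Place the others at their receptive-field centers and color them by orientation, with no smoothing.

Using four, five and six equal orientation classes in turn, sort each class's M centers into B ≈ M equal spatial bins. Score D = Σ p log(pB) over the nonzero bin fractions p, and compare it with 10,000 uniform scatters of M points in the same field. Middling or low scores give no evidence of domains, provided the test detects simulated ones at your sampling density. A high score must also beat orientation shuffles among the fixed centers.

Rank only the models that pass. Probably none will, since wider pooling is unlikely to cure the scrambling. Evidence across image collections is thin, though, so test all four.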